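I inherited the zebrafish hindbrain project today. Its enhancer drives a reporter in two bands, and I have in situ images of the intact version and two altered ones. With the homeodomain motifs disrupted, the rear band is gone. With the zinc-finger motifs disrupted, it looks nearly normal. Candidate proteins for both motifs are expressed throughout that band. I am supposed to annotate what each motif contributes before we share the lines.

I should disrupt both motif classes in one construct and see whether the band returns before annotating either. The homeodomain sites (H) might serve to restrain a repressor at the zinc-finger sites (Z). A restrained repressor is hardly missed, so Z would look dispensable. Knocking down the H candidate would not help, because the band should vanish whether it activates or protects.

First I'll check the edits against predicted sites and any footprints. Then I'll stain intact, H mutant, Z mutant and double mutant fish together, dividing each band's signal by a co-stained reference. Setting every embryo's brightest point to one would conceal changes in level.

The annotation rests on two subtractions per band: Z mutant minus intact, and double minus H mutant. A flat or slightly negative first value with a clearly positive second means Z represses and H counters it, possibly while also activating. Two positive values mean ordinary repression opposing activation. No rescue leaves H plausibly activating, although it could oppose a repressor I haven't tested.

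If the band returns, I'll look at its width, since expansion could mean I hit another repressor's site. Next I'll misexpress the Z candidate on one side of the hindbrain in all four lines. For each fish I'll take the normalized exposed peak minus the unexposed peak, then compare with controls by a rank test, starting with about 10 to 25 per group. Direct, normally blocked repression should show up in the H mutant and vanish in the double. If it persists without Z sites, it is probably indirect.

This logic has support from just one fly enhancer, so my double will have to show whether it applies here. Even rescue would identify neither the mechanism nor the proteins, and I'd label only the motifs. For now, both entries read "unresolved."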